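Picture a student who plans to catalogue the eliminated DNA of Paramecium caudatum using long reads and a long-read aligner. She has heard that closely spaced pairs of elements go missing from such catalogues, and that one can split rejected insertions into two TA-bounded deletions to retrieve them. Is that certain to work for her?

No. Pairs a few bases apart do get missed in P. tetraurelia with short reads, BLAT and a TA filter. Even there, splitting rests on the conjecture that they reach the filter fused, when assembly or masking might have removed them already. Her pipeline may not lose them at all.

She should map reads to the somatic genome, find uncalled stacks of alignment ends, and track those sites through her pipeline beside simulated pairs and singles. She should write a splitter only if she sees fused pairs rejected, and use it only after controls and spanning reads bear it out.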